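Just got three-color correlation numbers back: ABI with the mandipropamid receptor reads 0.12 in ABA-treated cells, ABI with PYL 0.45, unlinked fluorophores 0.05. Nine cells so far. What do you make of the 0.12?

The 0.12 could well be weak but real binding, and that's my best bet if you used micromolar ABA or ABA-AM. The mandipropamid receptor is an engineered ABA receptor and can still respond at those doses, even with PYL competing, probably because its pocket retains some ABA affinity.

Assuming these are relative cross-correlation amplitudes, its excess over the unlinked control is about a sixth of the excess for ABI with PYL. With nine cells that could be scatter, so plot them and see whether one or two carry the mean. Fit a diffusion model to the cross-correlations too: weak binding gives sensible parameters, while noise doesn't.

Also rule out spectral bleed-through. Your 0.05 is only a fair floor if it comes from the same fluorophore pair at similar brightness ratios, and PYL signal leaking into the receptor channel would carry some of the real ABI correlation with it. Correct using single-color cells, and use alternating excitation if you have it. Bleaching and cell movement also create shared fluctuations, so discard drifting trace segments. The other reasonable possibility is weak basal binding between ABI and the receptor, particularly at high expression.

The most useful next experiment is to measure the same cells before and after ABA. If the value is already near 0.12 and stays there, ABA isn't driving it, and you can try lower expression to reduce any basal binding. If it rises, repeat with PYL omitted or unlabeled. A rise that disappears points to PYL signal leaking across, while one that persists suggests real cross-reactivity. In that case, titrate down to the lowest dose that still gives good PYL binding. About 200 nM is a good starting point for ABA-AM, but check it in your cells, and expect plain ABA to need more. Mandipropamid shouldn't activate PYL in return.

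Aim for 20 to 30 cells per condition over three days, and include mandipropamid to show what strong binding looks like for that pair. Since each channel pair has its own ceiling, subtract the unlinked value and normalize to tandem fusions, both measured that day. If these are actually Pearson coefficients from images, the same controls apply, but 0.12 is very weak and could come from shared cell shape alone.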